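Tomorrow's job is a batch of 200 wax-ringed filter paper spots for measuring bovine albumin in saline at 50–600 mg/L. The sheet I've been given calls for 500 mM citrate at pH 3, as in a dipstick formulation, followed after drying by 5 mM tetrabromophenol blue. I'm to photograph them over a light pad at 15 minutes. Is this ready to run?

The drying order and timing look fine, but the buffer has been inherited from another format without a calibration to justify it. Keeping an indicator acidic makes a tidy blank, yet says little about how much colour each increment of protein will produce. The stock's pH may not even be what the damp paper experiences.

For this dye on paper, pH 3 gives roughly a third of the slope of pH 4, though nobody has pinned down why. Very strong citrate can reduce it too, and my saline samples bring no buffer that needs overpowering. I'd be making 200 needlessly insensitive spots, and the lowest samples would suffer most.

I'll hold the batch and pilot pH 4 with 100 mM citrate, still dried separately from the dye. It goes into one session with pH 3 and pH 5, all in triplicate, and the red-channel slope, linearity and detection limit will decide, whatever the blanks look like. I'll also try 10 mM citrate, which can be about twice as sensitive as 500 mM and should stay linear over my range. If I adopt it, I'll confirm the pH again.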